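When does a difference between groups belong to the background? In proton NMR of fecal extracts, a broad signal, probably from residual large molecules, can underlie the metabolite peaks. It varies among samples and enters every affected integral, so equal concentrations can look different. Any measurement that totals a window is vulnerable when something else in that window varies.

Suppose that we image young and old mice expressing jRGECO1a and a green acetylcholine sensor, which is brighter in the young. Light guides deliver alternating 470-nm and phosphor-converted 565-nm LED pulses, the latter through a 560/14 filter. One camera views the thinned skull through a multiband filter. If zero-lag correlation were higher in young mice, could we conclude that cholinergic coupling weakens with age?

Each red frame is a total, like the integral. Calcium fluorescence is the wanted peak, and any green fluorescence is the underlying signal. A brighter green sensor would contribute more, potentially raising correlation in young mice without any difference in coupling.

Green fluorescence can enter because the 565-nm LED also emits violet light, near 425 nm, which may escape its excitation filter. The amount depends on the rig and sensor. Whereas the chemist cleans the sample, we must clean the illumination before comparing ages.

1. Compare the LED's full spectrum with its filter's out-of-band transmission.
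2. Install a 450-nm longpass in the 565-nm excitation path.
3. Image a green-only specimen with and without it. If the decrease exceeds ordinary transmission loss, repeat the affected recordings.
4. With the red frames clean, calibrate the red-into-green ratio C using purified proteins and a buffer blank. Where that contamination matters, calculate F470 − C × F565 before ΔF/F, and then compare the groups.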